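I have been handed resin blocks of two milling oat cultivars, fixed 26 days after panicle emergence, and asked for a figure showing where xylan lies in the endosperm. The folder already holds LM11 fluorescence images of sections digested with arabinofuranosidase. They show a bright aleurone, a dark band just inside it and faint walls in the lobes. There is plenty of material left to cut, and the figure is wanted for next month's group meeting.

I can't call that band xylan-poor yet. LM11 needs an exposed backbone, and the enzyme removes arabinose while leaving acetyl groups. In oat this age, three to four layers under the aleurone stay nearly blank after digestion but label strongly after NaOH, probably through deacetylation. My figure must therefore come from alkali-treated sections.

I'll swell fresh sections in 2 M urea for 30 minutes and rinse well in PBS. Then I'll pilot NaOH, starting at 0.1 M for 30–60 minutes at room temperature, and keep the mildest condition where signal plateaus and sections stay intact and attached. Their neighbors get enzyme or buffer. After washing to neutrality, I'll block in 1% BSA in PBS for 30 minutes and apply LM11 for an hour at room temperature, then overnight at 4 °C.

I need to compare the band itself at fixed exposure and confirm that xylanase, and separately antibody preincubation with wheat arabinoxylan, erase its signal. Since alkali also cleaves ferulate esters and loosens walls, my legend will claim neither proven acetylation nor xylan amounts.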